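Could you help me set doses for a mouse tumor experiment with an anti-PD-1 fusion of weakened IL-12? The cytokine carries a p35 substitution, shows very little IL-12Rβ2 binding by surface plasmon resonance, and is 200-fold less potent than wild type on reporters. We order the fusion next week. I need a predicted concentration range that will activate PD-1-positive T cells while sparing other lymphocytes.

Most people would assume wild-type potency on targeted cells and model a 200-fold window. You may have almost no window, because this mutant could still attach through IL-12Rβ1, making the antibody anchor largely redundant. Before ordering, compare tagged mutant and wild type by flow titration on cells bearing both receptor chains. If binding persists, favor a mutant that loses it but still signals at high concentrations, starting with p40. Evidence for this rule is limited, so base your range on measured EC50 values for targeted and irrelevant-antibody fusions, on cells with and without PD-1.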